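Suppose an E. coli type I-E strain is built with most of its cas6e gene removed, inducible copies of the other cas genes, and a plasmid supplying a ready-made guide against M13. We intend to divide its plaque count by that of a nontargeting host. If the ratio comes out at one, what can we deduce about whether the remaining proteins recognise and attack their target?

A plaque records successful phage spread, so a ratio of one shows only that spread continues. Such strains permit plaques while reducing target-plasmid transformation about tenfold.

Transformant yield reflects competence, insert effects and escape from interference. Within one induced strain, a target plasmid and its single-mutation escape version share the first two factors. Dividing escape colonies per microgram by target colonies per microgram therefore isolates interference, with empty vector confirming the baseline.

Measure all three plasmids in mutant and parent at least three times. Expect ratios near 10 and 100 respectively, and on that result call the mutant active.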